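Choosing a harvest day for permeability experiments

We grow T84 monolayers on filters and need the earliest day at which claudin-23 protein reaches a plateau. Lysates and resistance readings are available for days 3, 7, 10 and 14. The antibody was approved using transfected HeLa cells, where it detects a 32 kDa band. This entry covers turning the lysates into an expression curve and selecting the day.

The 32 kDa position comes from transfected cells, whereas the curve concerns native protein. In T84 cells, claudin-23 can migrate near 130 kDa, probably as an SDS-stable oligomer, so measuring at 32 kDa could give a curve of background.

1. Resolve and transfer 15 to 250 kDa, and image the membrane intact, so that high bands are retained.
2. Identify the signal before measuring it. Compare two independent knockdowns with a non-silencing control, and accept bands of any size that decline in both. Junctional staining should decline too.
3. Harvest those controls at equal age and confluence, because differentiation itself raises expression.
4. Quantify the accepted bands across the time course, normalized to total protein. Leave out bands that resist effective depletion, since they are probably nonspecific.
5. Select the earliest day on the plateau, confirming it in independent cultures.
6. Record observed masses with lysis, reduction and heating conditions. The 130 kDa figure has narrow support, and step 2 checks whether it holds with your preparation.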